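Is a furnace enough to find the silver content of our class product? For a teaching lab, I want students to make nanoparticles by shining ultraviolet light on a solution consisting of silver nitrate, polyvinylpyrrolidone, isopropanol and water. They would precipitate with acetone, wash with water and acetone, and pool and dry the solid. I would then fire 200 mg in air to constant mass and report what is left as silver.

Yes, that will work. The preparation to worry about uses sodium borohydride with this same polymer and acetone workup. There, sodium borate lingers in the washed silver powder and survives firing, so the residue reads too high. Your reduction is driven by light in a mixture with no boron in it, which leaves no borate to look for. The solvents evaporate and the polymer burns off. Divide the final mass by 200 mg, multiply by 100, and give the class that figure as the percentage of silver.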